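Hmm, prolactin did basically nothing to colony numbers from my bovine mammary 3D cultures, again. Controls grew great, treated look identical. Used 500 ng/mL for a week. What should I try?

My best bet is that colony number is the wrong readout. Prolactin mainly drives differentiation in bovine mammary cells, so unchanged counts may be the true result. Your dose is reasonable, and I'd check signaling before repeating the week.

Rest some cultures overnight without serum or EGF, give fresh prolactin for 15 to 30 minutes, and blot or stain for phospho-STAT5. Include a responsive control, such as T47D cells with human prolactin, to validate the detection.

If STAT5 responds, change the endpoint. Grow structures first, then remove EGF and give prolactin with 5 µg/mL insulin and 1 µg/mL hydrocortisone for four to seven days, refreshing every two days. Measure CSN2 and LALBA by qPCR against the same medium without prolactin. If progenitors are your real question, dissociate and replate in lean medium, because rich medium can hide an effect and primary counts largely reflect what you seeded.

If STAT5 is already active in controls, suspect lactogens from serum or pituitary extract and leave those out. If it stays off, try a new vial of bovine or ovine prolactin, stored in single-use aliquots with BSA, and check PRLR and KRT18 for loss of luminal cells. The fallback is earlier-passage cells or fresh organoids in laminin-rich gel, ideally from a pregnant animal.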